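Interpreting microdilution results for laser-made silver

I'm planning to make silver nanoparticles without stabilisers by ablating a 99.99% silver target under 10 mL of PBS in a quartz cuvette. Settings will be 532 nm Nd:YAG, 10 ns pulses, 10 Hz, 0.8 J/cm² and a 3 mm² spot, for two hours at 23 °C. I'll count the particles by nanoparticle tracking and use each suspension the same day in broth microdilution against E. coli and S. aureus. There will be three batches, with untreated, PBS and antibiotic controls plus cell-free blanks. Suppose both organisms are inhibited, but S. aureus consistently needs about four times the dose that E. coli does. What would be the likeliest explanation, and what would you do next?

Your target could release other elements, but at 99.99% purity they total only about 100 parts per million. Even at 50 mg/L of silver, that is roughly 5 µg/L of impurities, far below inhibitory levels for likely contaminants such as copper or lead. The quartz should contribute little, and any silica is essentially inert at trace levels.

The PBS does more than suspend the particles. Its salt promotes aggregation of bare silver, and its chloride converts oxidised silver into silver chloride and soluble chloro-complexes. Broth proteins and plate surfaces then bind some of the silver. Tracking cannot distinguish metal from silver chloride and misses dissolved silver and the smallest particles, so your count could misstate the active dose considerably. However, both organisms receive the same suspension, so with the same broth that error largely cancels in the fourfold ratio.

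Ablation can also generate some peroxide, which same-day use might preserve and untreated PBS would not control for. It would need to reach roughly the high micromolar to millimolar range after dilution, which is unlikely here, and both organisms make catalase.

The likeliest explanation is therefore the ordinary one: S. aureus is less susceptible to silver than E. coli, with released silver ions probably doing most of the work. Its thick, silver-binding Gram-positive wall is a plausible contributor, although two species cannot establish that mechanism. Fourfold is only two doubling dilutions, but its consistency across batches makes it credible. Next, I would measure total and ultrafilterable silver by ICP-MS, express the MICs by mass, and test silver nitrate and the particle-free filtrate alongside the suspension in the same broth. A similar gap with silver nitrate would support a difference in ion susceptibility, and the filtrate would show how much activity was already dissolved.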